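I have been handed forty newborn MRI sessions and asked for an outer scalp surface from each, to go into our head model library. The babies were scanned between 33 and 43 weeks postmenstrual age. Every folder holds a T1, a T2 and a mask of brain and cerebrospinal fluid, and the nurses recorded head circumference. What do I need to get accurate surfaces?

These pairs exist because someone wanted to see the brain, so nobody tuned them for scalp. I should first discard cropped, blurred or swollen outlines.

My instinct is to give FSL Betsurf both images, but adding T2 can nearly double mean error and more than double the 95th percentile, even in my oldest babies. Its fainter scalp edge may mislead the fit, though that is unproven.

So I will threshold T1, maximising w0 × w1 × (m0 − m1)², where w and m are the voxel fraction and mean intensity on each side. Then I will fill the mask in all three planes and keep a boundary one voxel thick. T1-only Betsurf will be my comparator. I expect similar averages, but its worst misses can reach a centimetre.

The evidence is thin, so I will trace about three babies at each of four ages and measure nearest-boundary distances both ways. Where means are similar, the smaller 95th percentile and maximum decide. Finally, I will check circumferences against the tape for any offset.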